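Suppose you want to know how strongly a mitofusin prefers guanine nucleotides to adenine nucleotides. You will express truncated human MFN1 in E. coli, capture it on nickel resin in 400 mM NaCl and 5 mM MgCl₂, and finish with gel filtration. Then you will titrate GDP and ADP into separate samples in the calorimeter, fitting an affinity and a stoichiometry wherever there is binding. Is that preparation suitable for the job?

It is, although those buffers should make you stop and check which protein is in the tube. Put truncated human MFN2 through the same procedure and it arrives holding bacterial GTP or GDP, mostly as a dimer. A titration into that material is distorted, because sites you have counted as available are already filled. To empty them, you would lyse and run the nickel column in 1 M NaCl, dialyze overnight in 800 mM NaCl, and withhold magnesium until gel filtration.

Now look at our construct again. It is truncated human MFN1, which binds added guanine nucleotide at full stoichiometry after an ordinary purification. Notice that the species matters as well as the number. Had I said chicken MFN1, I would have asked you to denature a sample and measure the released nucleotide before choosing your buffers.

For the human protein, we keep 400 mM NaCl and 5 mM MgCl₂, dissolve both ligands in the final gel filtration buffer, and go straight to the titrations.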